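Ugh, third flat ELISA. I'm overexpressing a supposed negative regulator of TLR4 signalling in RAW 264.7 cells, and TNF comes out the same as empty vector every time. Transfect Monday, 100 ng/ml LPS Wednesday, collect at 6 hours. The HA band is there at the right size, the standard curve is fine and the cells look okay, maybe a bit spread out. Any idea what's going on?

My best bet is that too few cells are transfected. RAW cells transfect poorly, and a small minority can give a good HA band while the rest make normal amounts of TNF. I'd check these in order:

1. Untransfected cells are masking the effect. Stimulate for four hours with brefeldin A present, then stain for HA and intracellular TNF for flow. Less TNF in HA-positive cells than in their negative neighbours gives you your answer. For an ELISA, sort on cotransfected GFP or make a stable pool.
2. The LPS is overwhelming the regulator. A dose of 100 ng/ml is usually saturating, so try 0.1, 1 and 10 ng/ml, collecting at two and four hours. Dilute supernatants enough to land mid-curve.
3. Transfection is activating the cells. Spreading can reflect endotoxin or sensing of the plasmid itself. Compare untransfected and empty-vector cells without LPS, and if baseline TNF is raised, use endotoxin-free preps and less DNA.

One flow experiment at 0, 1, 10 and 100 ng/ml, with untransfected and empty-vector controls, tests all three. Without a cytometer, cotransfect an NF-κB luciferase reporter and a Renilla control so that you read only transfected cells.

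Include a known inhibitor such as the IκBα super-repressor. If that works and yours doesn't, try knockdown, since the endogenous protein may already be sufficient.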